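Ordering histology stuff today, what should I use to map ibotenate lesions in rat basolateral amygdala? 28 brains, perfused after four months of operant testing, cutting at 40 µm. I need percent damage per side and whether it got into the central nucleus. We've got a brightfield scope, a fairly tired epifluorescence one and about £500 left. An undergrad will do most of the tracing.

I'd use NeuN immunohistochemistry with DAB, plus cresyl violet on an adjacent series. Cresyl violet also stains glia, which blur the border, so tracing it at low magnification can miss much of the neuronal loss, especially after four months when the gliosis has faded. Missing NeuN gives an edge an undergrad can trace. DAB also suits your brightfield scope and won't fade. The cresyl violet helps identify nuclear boundaries, particularly for the central nucleus. Its underestimate may not hold in every region, so compare both stains on your first few brains.

Order mouse anti-NeuN (clone A60), a rat-adsorbed biotinylated anti-mouse secondary, an ABC kit, DAB and normal serum from the secondary's host. Rat adsorption matters because ordinary anti-mouse picks up rat IgG. Get quotes first, as buying everything could exceed £500, and borrow ABC and DAB if you can. If it's still too much, cresyl violet alone is publishable, but needs an experienced person checking the borders at high magnification, where neurons can be told from glia.

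Cut four series and stain one for each method, giving 160 µm spacing, and freeze the spares in cryoprotectant. For free-floating NeuN, quench in 0.3% hydrogen peroxide for 30 minutes, block for an hour in 3 to 5% serum with 0.3% Triton, and incubate in primary overnight at 4 °C. Follow with secondary at 1:200 to 1:500 and ABC for an hour each, then DAB. Try the primary at 1:1000, 1:2000 and 1:5000 on spare sections first, since dilution will stretch your budget. Nick one hemisphere's dorsal cortex before cutting so you can tell left from right.

Have the undergrad trace surviving basolateral amygdala on the NeuN series in Fiji or QuPath at matched levels, blind to behaviour. Calculate percent damage per side as 100 × (1 minus surviving volume divided by mean sham volume), because measuring the collapsed lesion underestimates the loss. Without shams, draw the damage onto atlas plates and use percent overlap. Score the central nucleus separately as spared, partly or extensively damaged, with an intact section alongside because its neurons can stain more lightly. Trace the first three or four brains independently yourself and agree on the borders before handing over.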